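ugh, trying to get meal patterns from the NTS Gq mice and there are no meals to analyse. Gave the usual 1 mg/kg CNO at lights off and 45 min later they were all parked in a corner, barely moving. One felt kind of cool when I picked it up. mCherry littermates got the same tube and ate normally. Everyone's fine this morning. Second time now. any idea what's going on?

You're probably driving the NTS too hard and getting hypothermia with malaise or a torpor-like state. A drop in blood pressure and heart rate could contribute too, since the NTS controls both. Normal mCherry littermates make bad CNO unlikely, and 1 mg/kg can be plenty with strong Gq expression.

I wouldn't repeat that dose. For the next run:

- Try vehicle, 0.03, 0.1 and 0.3 mg/kg, counterbalanced and 48 to 72 hours apart. You want a dose that leaves them warm, moving and eating measurable meals.
- Record video and temperature at baseline, 30, 60 and 120 minutes. Use implanted chips if available, or do a separate pilot, because rectal probing disrupts meals.
- Watch how they stop eating. Smaller meals followed by grooming and rest suggest satiation, while hunching or lying flat without eating suggests malaise or autonomic effects.
- If they still cool, test at about 30°C. Restored feeding implicates hypothermia. If they're warm but still parked, check conditioned taste aversion and heart rate.

Have a warming pad ready, and tell your vet about both episodes so you can agree a cutoff.

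If every effective dose flattens them, check for viral spread into the area postrema and dorsal motor vagal nucleus, then consider less virus or projection-specific targeting. Keep these two nights, since latency to eat and cumulative intake will show how long the effect lasts.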